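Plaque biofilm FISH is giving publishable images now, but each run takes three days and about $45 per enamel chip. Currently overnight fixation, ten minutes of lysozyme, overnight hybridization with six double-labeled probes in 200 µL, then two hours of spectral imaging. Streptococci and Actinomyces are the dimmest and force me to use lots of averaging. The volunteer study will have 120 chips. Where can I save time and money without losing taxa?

Start by improving permeabilization and cutting the hybridization volume. Streptococci and Actinomyces are both Gram-positive, so overnight fixation followed by brief lysozyme is probably what makes them dim and your imaging slow.

Fix for 2 to 3 hours in cold 4% PFA, then store in 1:1 PBS and ethanol at -20°C so that you can batch the chips. Compare 10, 20 and 30 minutes of lysozyme at 37°C at your current concentration, moving toward 10 mg/mL if needed. Watch Gram-negatives such as Fusobacterium and Veillonella, which will suffer first. If the two dim groups still lag, give them your brightest fluorophores, away from enamel's blue-green autofluorescence.

Put each chip face down over 40 to 50 µL in a small sealed well, with a spacer to protect the biofilm. At the same probe concentration, that cuts probe use by at least 75%. If probes account for most of the $45, you could save roughly $3,000 to $4,000 across the study. Try 3 to 4 hours of hybridization with formamide and temperature unchanged, but keep overnight if the deeper layers dim, since it costs no hands-on time. Keep all six probes and the double labels.

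With brighter cells, reduce averaging to one or two scans and image a fixed number of systematically spaced fields, saving fine z-stacks for figures. Getting from two hours to 45 minutes per chip would free 150 microscope hours. Stain 8 to 12 chips together, or as many as you can image within a couple of days, mixing study groups across batches.

Before the study, use about a dozen spare chips to settle the digestion and compare old and new protocols on pairs from the same volunteers, including your thickest plaque. Check each taxon's abundance and signal at the base of the biofilm, then lock the protocol and order each probe as one lot.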